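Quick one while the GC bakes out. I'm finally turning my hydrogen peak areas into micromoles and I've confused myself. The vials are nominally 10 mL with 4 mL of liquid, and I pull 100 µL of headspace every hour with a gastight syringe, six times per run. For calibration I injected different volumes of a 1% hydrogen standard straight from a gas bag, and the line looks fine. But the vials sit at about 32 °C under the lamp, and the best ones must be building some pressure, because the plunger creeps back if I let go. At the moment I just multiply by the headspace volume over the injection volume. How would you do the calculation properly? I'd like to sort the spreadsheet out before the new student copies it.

Your scaling works if the sample stays at vial pressure. An open syringe vents on withdrawal and undercounts your best runs, so use a valved one, closed before withdrawing.

1. Calibrate in moles using n = 0.01PV/RT at room conditions. At 22 °C and 1 atm, 100 µL of standard contains 0.0413 µmol.
2. Measure the real headspace by weighing a vial filled with water and subtracting 4 mL.
3. Multiply injected micromoles by (headspace + 0.1 mL)/0.1 mL. No pressure correction is needed, and temperature contributes about 3% at most.
4. Add the hydrogen removed in earlier samples.

For existing unvalved data, get the hydrogen fraction x from your calibration and use n = n₀x/(1 − x), then add earlier losses. Here n₀ is the purge gas remaining, initially about 250 µmol for 6 mL sealed at atmospheric pressure.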